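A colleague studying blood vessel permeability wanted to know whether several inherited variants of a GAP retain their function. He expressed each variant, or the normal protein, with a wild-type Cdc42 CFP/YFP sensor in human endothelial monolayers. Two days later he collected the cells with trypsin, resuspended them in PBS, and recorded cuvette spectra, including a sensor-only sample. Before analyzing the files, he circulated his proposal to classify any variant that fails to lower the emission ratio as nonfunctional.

These spectra cannot yet support that classification, because the harvest may have switched the sensor off. Trypsinization takes an overexpressed TC10 sensor in HEK293T cells from nearly full activity to baseline. If Cdc42 behaves similarly here, working and defective GAPs will look alike, however consistently he handled them. The effect is not established for his sensor and cells, so he should test it first.

1. Prepare duplicate sets of cultures on coated, optically clear surfaces. Include sensor alone, active and inactive mutant sensors, sensor with the normal GAP, sensor with an unrelated GAP, and a sensor-free blank.
2. At about 48 hours, trypsinize one set and leave the other attached. Read the attached set live, or fix it in place with 3.7% formaldehyde for 15 minutes and wash with PBS. Use live attached wells to confirm that fixation preserves the signal range.
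3. Excite near 433 nm and collect emission from 450 to 600 nm. Read monolayers from below at several positions, changing to widefield ratio imaging if plate background is too high.
4. Subtract the blank and divide emission at 527 nm by emission at 475 nm to obtain R.
5. Score sensor alone as (R − R_inactive)/(R_active − R_inactive), using mutants from the same preparation. This is the deciding check. A score near one leaves room to see GAP activity, whereas a score near zero, or failure of the normal GAP, makes a negative uninterpretable.
6. Compare the variants in attached cells unless the suspensions clearly pass that check. Use at least three independent transfections, confirm comparable expression, and test isolated catalytic domains too where possible.

The outcome will describe what the overexpressed variants can do in cells, without proving direct action. If trypsinized cells do sit at baseline, his original preparation would be a good choice for screening GEFs.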